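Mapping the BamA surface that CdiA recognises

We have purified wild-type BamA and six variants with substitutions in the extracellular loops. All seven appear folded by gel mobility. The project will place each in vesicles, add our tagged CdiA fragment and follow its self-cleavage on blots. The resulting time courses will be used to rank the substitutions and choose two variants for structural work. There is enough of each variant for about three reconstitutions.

1. Build the whole panel in DMPC, because a ranking needs a strong wild-type signal. E. coli polar extract supports barrel folding by BamA, but CdiA appears to insert itself after docking and is not detectably cleaved there. Every variant would look defective.
2. Test wild type against empty vesicles first, to spare the variants. Expect roughly 70% cleavage against 10%. That modest background is no reason to adopt a more restrictive lipid. This expectation rests on one CdiA fragment, so confirm it with yours.
3. Use about 600 lipids per BamA and check recovery, since receptor loss could mimic poor recognition.
4. Sample 1 µM CdiA with 2.5 µM BamA over four hours at a steady 25 °C, because drift near DMPC's melting point could distort comparisons.
5. Calculate f = cleaved/(cleaved + uncleaved). At matched times, rank by (f of variant − f of empty)/(f of wild type − f of empty), which removes receptor-independent cleavage.
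6. Check weak variants by pelleting and carbonate washing, because reduced cleavage alone does not show which stage failed.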